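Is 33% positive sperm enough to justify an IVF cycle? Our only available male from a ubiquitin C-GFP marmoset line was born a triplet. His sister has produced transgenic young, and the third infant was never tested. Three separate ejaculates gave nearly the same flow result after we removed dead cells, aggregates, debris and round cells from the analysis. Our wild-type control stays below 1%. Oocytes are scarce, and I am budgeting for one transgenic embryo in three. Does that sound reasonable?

Confirm by PCR that the transgene is in both his sperm and his blood-depleted fibroblasts before you collect any oocytes. He could give your flow result without being a carrier.

Marmoset fetuses share a circulation, so he probably has blood cells descended from his sister's. A non-carrier with that history can have fluorescent sperm whose DNA tests negative. Sibling-derived immune cells might deposit the protein, but that is unproven. The false positive itself is barely documented and has not been checked by breeding, so let his own DNA decide. Repeating the cytometry only shows that the brightness is reproducible.

Regard him as unconfirmed and take a skin biopsy. Establish fibroblasts, freeze them, thaw them and culture them again for five days or longer. This depletes the blood-derived cells that make raw skin misleading. Then amplify the transgene together with a host-gene control. His sister makes a convenient check on the procedure, since her identically treated culture should contain no SRY, a Y-linked gene that would come from a brother's cells.

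Meanwhile, test his sperm DNA alongside known carrier and wild-type samples. If the band is weak or disagrees with the fibroblasts, purify the sperm to remove immune cells and try again. If both materials are negative, expect no transgenic embryos and find another donor. Sibling-derived germ cells have not been ruled out in principle, but they are no basis for spending oocytes.

If both are positive, go ahead and budget from 1 − 0.5^n for n inherited, unlinked, hemizygous insertions. That means half the embryos for one insertion and three quarters for two. Your 33% never enters the calculation. The formula does not cover mosaic founders, who need test breeding.

Afterwards, compare the prediction with the infants' genotypes, using the same freeze, thaw and reculture method. Examine expression in your target tissue separately, because carriers of ubiquitin C constructs can have cells that do not fluoresce.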